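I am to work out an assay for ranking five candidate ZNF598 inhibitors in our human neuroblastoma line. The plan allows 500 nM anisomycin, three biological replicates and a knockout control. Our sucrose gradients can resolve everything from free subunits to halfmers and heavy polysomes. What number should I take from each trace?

Halfmers appeal to me, since splitting a collided ribosome can strand a 40S on the message. But I would be inferring a particle's history from one coordinate. Whenever two things share that coordinate, their sum gets the more familiar name. In magnetic resonance spectra of mouse lumbar cord, the peak conventionally called myo-inositol is probably mostly glycine, which resonates almost on top of it.

My equivalent of glycine might be a 40S held up before the start codon, though that is unproven. Any such contribution would survive a perfect inhibitor, and I could discard a useful compound.

Indeed, halfmers still form when ZNF598 knockouts receive anisomycin, so they stay out of my score. Losing ZNF598 blunts the fall in polysomes and the rise in both 60S and 80S. I'll integrate all three as shares of ribosomal absorbance, subtract matched unstressed values, and place each compound between vehicle and the measured knockout response. I'll average only measures that separate those controls beyond replicate noise, and check their agreement before trusting the ranking.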